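When do matching results fail to show that two samples match? Cell-derived vesicles carrying a clumping yeast protein can look identical on detergent agarose gels while holding very different amounts of small assemblies. The gels preserve only what withstands detergent, and separate small species poorly. Any selective assay can likewise return a convincing picture while the important difference lies in a form that it cannot display.

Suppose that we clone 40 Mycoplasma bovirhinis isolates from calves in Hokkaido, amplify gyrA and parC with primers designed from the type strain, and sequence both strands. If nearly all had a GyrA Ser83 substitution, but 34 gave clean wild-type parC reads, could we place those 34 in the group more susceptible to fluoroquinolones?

Here too, a test suited to one version of a target is speaking for all versions, so differences in the others would pass unseen. The primers correspond to the gel, although they select by sequence, and a divergent gene corresponds to the small assemblies. A mutant could therefore look just like a wild-type isolate, making 34 an overcount.

Such a gene exists. Most Japanese isolates surveyed carry parC′, usually beside ordinary parC, and about half of the mutants have their substitution only there. The reads establish only that ordinary parC is wild type.

Amplify and sequence gyrA, parC and parC′ separately in every isolate. Predict low susceptibility when GyrA Ser83 is substituted along with Ser80 in either homolog, and higher susceptibility only when every homolog present is wild type. Since the rule rests on association, check a subset against minimum inhibitory concentrations.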